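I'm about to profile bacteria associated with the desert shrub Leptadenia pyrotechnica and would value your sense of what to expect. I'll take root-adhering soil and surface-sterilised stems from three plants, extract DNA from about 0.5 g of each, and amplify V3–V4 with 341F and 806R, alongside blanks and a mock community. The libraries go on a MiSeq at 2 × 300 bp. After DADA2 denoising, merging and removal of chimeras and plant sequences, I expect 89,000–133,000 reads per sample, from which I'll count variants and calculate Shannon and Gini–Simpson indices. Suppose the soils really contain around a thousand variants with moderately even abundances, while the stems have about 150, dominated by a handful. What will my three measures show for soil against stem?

My first thought is whether you have enough reads to catch the rarer variants. Even at 89,000, a thousand variants average 89 reads each, and one at a tenth of that abundance still gets about nine. The stems should be well covered too, since your totals already exclude plant sequences. A 1.5-fold spread in depth might shift the counts slightly, but cannot create a sevenfold gap, and both indices depend mostly on common variants.

So soil will be clearly higher on all three measures. Expect close to 1,000 variants against 150, and, as rough estimates, Shannon values (natural log) of 6 against 2–3 and Gini–Simpson values of 0.99 or more against 0.7–0.9.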